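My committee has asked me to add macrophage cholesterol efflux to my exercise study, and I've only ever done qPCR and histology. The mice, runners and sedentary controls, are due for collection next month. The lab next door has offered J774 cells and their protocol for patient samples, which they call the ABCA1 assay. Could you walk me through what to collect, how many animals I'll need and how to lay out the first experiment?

Collect serum and use your neighbours' protocol, which tests how well serum accepts cholesterol from J774s. Confirm that's what your committee means, because testing the mice's own macrophages requires fresh peritoneal cells or marrow at collection.

1. Aim for 12 to 16 mice per group, which gives 80% power for differences of about 1.2 to 1 standard deviations. With fewer, expect to detect only large effects.

2. Stop running 24 hours before collection, fast both groups for four hours and alternate between groups as you bleed. Clot for 30 minutes, spin at 2,000 g for 15 minutes and freeze three 50 µL aliquots at -80°C, avoiding haemolysis. Pool the leftovers as a control, measure HDL cholesterol and snap-freeze liver for qPCR.

3. Check that their protocol runs wells both with and without cAMP, usually 0.3 mM cpt-cAMP overnight. Many patient protocols use only stimulated cells, which gives total efflux. The ABCA1 component is the difference. It's substantial with human serum, but mouse serum works mostly through other routes, so plan for only about one percentage point, roughly a tenth of the total. Make total efflux your primary outcome, and don't call it ABCA1 efflux.

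4. Practise with them now on spare mouse serum, testing apoB-depleted serum at 1, 2 and 3% for four hours. Pick a dose below saturation. Your cAMP difference may be larger or smaller, so measure it and its scatter to see whether comparing it needs more wells or mice.

5. Run each mouse at least in triplicate under both conditions on the same plate, mixing runners and controls. Include no-acceptor blanks, your pool and apoA-I at 20 µg/mL, which should rise at least threefold with cAMP even if the sera barely move. Average the wells so that each mouse counts once.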